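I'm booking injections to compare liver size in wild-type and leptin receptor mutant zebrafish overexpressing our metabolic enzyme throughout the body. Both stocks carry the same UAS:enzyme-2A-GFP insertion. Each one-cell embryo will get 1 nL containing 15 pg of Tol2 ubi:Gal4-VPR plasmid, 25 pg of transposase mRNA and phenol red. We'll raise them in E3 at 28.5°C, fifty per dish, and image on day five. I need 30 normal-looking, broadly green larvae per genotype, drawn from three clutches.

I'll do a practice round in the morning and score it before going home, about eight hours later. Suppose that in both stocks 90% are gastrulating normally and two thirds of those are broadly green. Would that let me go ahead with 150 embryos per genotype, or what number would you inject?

The practice figures would turn 150 embryos into 90 normal, broadly green gastrulae per genotype, so the plan works if a third of those remain usable on day five. For an ordinary Tol2 reporter that would be a comfortable margin. The DNA and transposase doses are conventional, much of the injection damage shows early, and fifty per dish is routine. Mosaicism and UAS silencing may remove some larvae, though broad early GFP in both stocks argues against severe silencing.

However, a same-day score predicts final yield well only when the expressed protein is fairly harmless. Gal4-VPR is a very strong activator, and such activators can disrupt development by tying up transcriptional machinery. Here it is expressed continuously throughout the body, while also driving a metabolic enzyme. At eight hours, widespread zygotic transcription has been running for only about five hours and no organs have formed. Normal gastrulation therefore cannot exclude later oedema, malformation or death. Moreover, the broadly green embryos probably carry the most driver, so those counted as successes may be at greatest risk. Equal early scores also say little about how the leptin receptor mutants will tolerate the enzyme later.

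Heavy late loss is a risk rather than an established outcome, but the practice round as planned does not measure it. Simply injecting more would cover moderate loss, yet would not help if broad expression and normal development proved incompatible at this dose.

It is thus quite certain that the eight-hour result cannot validate 150, and the number should be fixed only after raising the practice embryos to day five and counting those both normal and broadly green. Aiming for 45 to secure 30, inject 45 divided by the usable fraction in the poorer stock, spread over three clutches. That means 150 per genotype if 30% of injected embryos qualify, or 300 if 15% do, while a yield near zero calls for a weaker or inducible driver.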